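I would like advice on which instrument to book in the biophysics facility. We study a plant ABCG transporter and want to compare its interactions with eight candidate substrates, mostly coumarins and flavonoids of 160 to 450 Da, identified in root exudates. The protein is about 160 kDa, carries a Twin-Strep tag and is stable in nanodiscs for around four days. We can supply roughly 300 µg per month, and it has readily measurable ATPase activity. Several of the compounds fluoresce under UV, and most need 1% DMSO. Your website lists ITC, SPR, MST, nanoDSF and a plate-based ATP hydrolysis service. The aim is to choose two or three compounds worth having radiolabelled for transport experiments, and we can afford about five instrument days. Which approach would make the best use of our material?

Book the ATP hydrolysis service, since your protein is already active and the assay needs little material. Ask for a colorimetric phosphate readout, because many coumarins and flavonoids absorb at 340 nm and interfere with NADH-coupled assays.

I'd divide the time as follows.

1. Use one day with fresh discs to establish linearity and tolerance of 1% DMSO, starting near 0.5 µg per well.
2. Spend the next two titrating all eight compounds at six concentrations from 0.1 to 100 µM in triplicate, using about 100 µg with controls. Match DMSO throughout, and include vanadate, empty discs and compound-only blanks.
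3. Keep two days to repeat the best four on an independent preparation.

Favour compounds giving reproducible, dose-dependent stimulation, but keep those that lower the rate in contention. Basal activity can be high in nanodiscs, and a transported substrate will reduce it if the loaded cycle is slower than the empty one. That may not apply to your protein, so include any clear suppressor in the uptake test below. Some substrates barely stimulate, so also test whether apparently inactive compounds reduce stimulation by your best hit, although inhibitors will do that too.

If nothing responds, try MST with a red label, which largely avoids the compounds' fluorescence. That fluorescence complicates nanoDSF, ITC would consume too much protein, and SPR signals would be tiny for such small ligands on discs.

ATPase changes don't prove transport, so before paying for labelling, try vesicle uptake of your finalists by LC-MS or their own fluorescence.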